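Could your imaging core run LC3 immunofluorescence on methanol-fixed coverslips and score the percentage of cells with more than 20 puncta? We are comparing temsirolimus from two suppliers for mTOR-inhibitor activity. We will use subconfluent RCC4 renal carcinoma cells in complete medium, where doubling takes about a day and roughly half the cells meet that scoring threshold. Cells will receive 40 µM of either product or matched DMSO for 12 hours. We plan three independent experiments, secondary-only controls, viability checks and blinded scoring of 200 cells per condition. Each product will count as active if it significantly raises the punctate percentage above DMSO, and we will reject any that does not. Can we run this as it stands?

The proposed rule requires that active temsirolimus reliably raise the punctate percentage and that defective material fail to do so. Methanol fixation suits LC3, secondary-only controls address background, and blinding limits scoring bias. Matched DMSO covers the solvent, while subconfluent cells in complete medium should not starve within 12 hours.

The baseline is less comfortable. Half the cells already exceed the threshold, which leaves room for an increase, but puncta reflect both formation and clearance of autophagosomes. An active inhibitor could accelerate turnover with little change in their number, so a nonsignificant result from three experiments would be weak grounds for rejection.

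The larger concern is what the drug does at 40 µM. Temsirolimus inhibits mTORC1 through FKBP12 at low nanomolar concentrations, so this dose is thousands of times higher than needed. At tens of micromolar, such a lipophilic compound may come out of solution, perturb membranes, and suppress translation and growth well beyond its usual action. These effects could raise puncta through stress or impaired clearance, or lower them by hindering autophagosome formation. Viability checks would not exclude either, because both can occur in living cells. Moreover, a product containing only 1% active drug would still deliver 400 nM and should saturate the target. A poor product could therefore pass, and a good one could fail.

More scoring cannot remove that ambiguity, and a lysosomal blocker would clarify flux without establishing potency against mTOR. The plan should not run as it stands. I recommend comparing both products with DMSO across roughly 0.1 to 100 nM for one to two hours, and basing acceptance on dose-dependent loss of S6 kinase Thr389 phosphorylation relative to total S6 kinase in three independent immunoblot experiments.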